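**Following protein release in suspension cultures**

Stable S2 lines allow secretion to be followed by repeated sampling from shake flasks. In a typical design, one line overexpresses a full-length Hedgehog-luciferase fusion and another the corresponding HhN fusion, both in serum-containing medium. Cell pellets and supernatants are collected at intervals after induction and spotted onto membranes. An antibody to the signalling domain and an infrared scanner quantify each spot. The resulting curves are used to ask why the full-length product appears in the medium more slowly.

A dot blot counts precursor and mature Hedgehog together. This matters because maturation requires cholesterol, which fly cells cannot synthesize and serum may not adequately provide. Precursor held in the endoplasmic reticulum then appears to be mature protein that the cells have failed to release.

The remedy is to supplement the flasks before the time course begins. Grow both lines for five days with a water-dispersible cholesterol concentrate at the supplier's 1× strength, and maintain it during induction and in all replacement medium.

Establish the final dose in small cultures given 0, 0.5×, 1× or 2×, including carrier alone where available. Resolve these lysates on a Western blot, where Renilla-tagged precursor runs near 80 kDa and its product near 56 kDa. Select the lowest tolerated dose beyond which product/(product + precursor) stops increasing.

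Where supply was limiting, cleavage and release of the full-length construct should both improve, without a rise in HhN release. The gain depends on serum and expression level. Residual differences between the curves reflect trafficking as well as anchoring.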